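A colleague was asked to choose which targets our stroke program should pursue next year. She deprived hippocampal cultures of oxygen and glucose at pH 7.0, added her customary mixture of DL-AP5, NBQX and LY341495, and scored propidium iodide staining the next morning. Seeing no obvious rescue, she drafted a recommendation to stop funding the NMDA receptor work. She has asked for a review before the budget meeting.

The recommendation should wait. Near pH 7.0, both L-AP5 in the racemate and glutamate enhance acid-sensing ion channel 1a (ASIC1a). Whether L-AP5 cancels protection is unproven, but even a cocktail without it can raise glutamate severalfold during deprivation and aggravate ASIC-dependent death.

She should run vehicle against 50 µM D-AP5, each with and without 100 ng/mL psalmotoxin-1 to inhibit ASIC1a, keeping pH matched and measuring medium glutamate. A separate L-AP5 group will test the isomer. If D-AP5 protects only when ASIC1a is inhibited, an NMDA receptor contribution was probably hidden, and the target deserves to stay.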